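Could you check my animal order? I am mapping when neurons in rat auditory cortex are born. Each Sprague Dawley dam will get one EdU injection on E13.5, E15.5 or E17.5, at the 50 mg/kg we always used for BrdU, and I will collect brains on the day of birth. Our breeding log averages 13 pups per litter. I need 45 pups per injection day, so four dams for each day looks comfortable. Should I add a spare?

Breeding log averages come from untreated pregnancies, so yours may overstate what these dams deliver. EdU is more toxic than BrdU, and even one injection above roughly 25 mg/kg can shrink a rat litter by birth. Cut the dose to 25 mg/kg before buying spares. At 10 to 25 mg/kg, expect clearly labeled neurons and nearly normal litters. The threshold is approximate, so order in batches and check the first live births against your log. If they run low and the signal is bright, go down toward 10 mg/kg.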